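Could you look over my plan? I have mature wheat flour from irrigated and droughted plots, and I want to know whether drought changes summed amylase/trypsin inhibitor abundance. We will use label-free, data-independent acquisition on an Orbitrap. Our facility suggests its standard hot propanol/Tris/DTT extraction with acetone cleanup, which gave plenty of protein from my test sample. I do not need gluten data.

Switch your extraction to 50 mM ammonium bicarbonate, pH 7.8. Use two 0.5 mL portions per 50 mg flour, each for 30 minutes at room temperature, then pool, vacuum-dry and prepare your digests.

Expect more inhibitor overall. The facility's protocol captures bulk protein well but tends to lose 0.19, 0.53 and WASI, with no bonus for CM types. An Orbitrap cannot restore missing protein, so drought responses in those inhibitors would be underweighted. Experience differs among labs, so first try both preparations on replicates from each treatment and compare every inhibitor.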